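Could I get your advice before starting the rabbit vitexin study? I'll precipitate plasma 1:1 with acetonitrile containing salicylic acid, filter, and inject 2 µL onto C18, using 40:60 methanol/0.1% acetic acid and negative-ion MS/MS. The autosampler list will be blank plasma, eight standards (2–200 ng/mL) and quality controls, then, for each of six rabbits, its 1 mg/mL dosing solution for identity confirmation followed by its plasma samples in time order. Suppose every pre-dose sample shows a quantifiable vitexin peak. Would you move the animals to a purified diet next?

Plant-based rabbit feed can contain flavone C-glycosides, so dietary vitexin is possible. These compounds are poorly absorbed, however, and before attributing quantifiable levels in every animal to feed, it matters what the instrument handled just before each pre-dose sample.

In every case, that was the dosing solution. Besides confirming identity, it exposes the needle, valve and column to 1 mg/mL vitexin, which is 5,000 times the top standard and 500,000 times the lowest. Since plasma is diluted 1:1, carryover of only about 0.0001% would mimic a 2 ng/mL sample. Even a well-washed injector carrying over roughly 0.001% to 0.01% would produce an apparent 20 to 200 ng/mL. The residue is real vitexin, so retention time and ion ratios would look correct. The opening blank and QCs would pass because they precede the first concentrated injection.

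Contamination from the acetonitrile, internal standard or filter is less plausible, because it should also appear in the processed blank plasma.

A diet change is therefore not the next step, as the peaks are most likely carryover. Remove the dosing solutions from the plasma sequence, dilute them to about 100 ng/mL and run them separately. Clean the injector and column until blanks are clear, then inject fresh pre-dose extracts. Any early post-dose samples run in the original order also need repeating. Diet becomes worth investigating only if the pre-dose peaks persist directly after a clean blank.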